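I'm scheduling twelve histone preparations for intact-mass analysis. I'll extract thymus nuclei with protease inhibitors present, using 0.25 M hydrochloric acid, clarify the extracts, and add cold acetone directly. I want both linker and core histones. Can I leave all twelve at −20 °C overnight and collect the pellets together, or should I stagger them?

Overnight proteolysis is the usual fear, but your inhibitors and the freezer address it. What caught my eye was prolonged exposure to a reagent that might do a second job, creating forms you would misassign. A kinase used to prepare peptide fusions for crystallography probably does that when it also modifies the linker, which then binds in the peptide's place.

For histones eluted from gels into basic SDS buffer, acetone can give +98 Da satellites and undetectable H1, so trichloroacetic acid is preferred. The satellites probably depend on base condensing the acetone. Your proteins go straight from hydrochloric acid into solvent, so that base is absent, and this is a classical way to collect all five histones.

Run them as one batch. Precipitate overnight, spin the twelve tubes together next morning, wash with cold acetone, dry and redissolve as usual.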